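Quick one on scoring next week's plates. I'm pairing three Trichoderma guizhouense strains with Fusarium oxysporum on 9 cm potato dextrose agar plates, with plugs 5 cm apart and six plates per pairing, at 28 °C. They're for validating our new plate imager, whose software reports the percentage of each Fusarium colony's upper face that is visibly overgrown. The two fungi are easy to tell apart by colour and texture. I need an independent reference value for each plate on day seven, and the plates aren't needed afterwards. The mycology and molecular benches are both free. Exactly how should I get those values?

The quantity under test is a visible area fraction, and the reference has to measure that same thing. The free molecular bench adds nothing here. Quantitative PCR would report DNA through the depth of the colony, and plating out plugs would report survival. Fusarium can be completely covered yet alive, so either method could disagree with a perfectly accurate imager.

Misidentification would be the strongest reason to go beyond inspection, but these fungi are readily distinguished by colour and texture. Hyphae too sparse to see fall outside the software's claim. A coarse antagonism rating would also be inadequate, since a handful of classes cannot check a continuous percentage. Manual outlining gives the required resolution and is little work for eighteen plates.

The denominator deserves more thought. It must include the covered part of the Fusarium colony, or the percentage will be inflated. The colony margin can ordinarily be followed from its texture and from the reverse of the plate, so overgrowth does not justify destructive sampling. Growth between measurements is equally easy to dismiss if both are made in one session.

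Independence is the substantive requirement. Tracing the imager's own pictures would inherit its lighting and distortion, and seeing its outlines would steer the scorer. Separate photographs remove the first dependency and blinding removes the second. Human boundary judgement remains, but two tracings will show its size.

On day seven, immediately after imaging, photograph each plate squarely with a separate camera and scale, from above with the lid off and from below. Have two people, blind to the software output, independently outline in ImageJ the whole Fusarium colony and its visibly overgrown upper surface, using the reverse only to locate the margin. Divide overgrown by total area, multiply by 100 and average their values. I am confident this is sufficient.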